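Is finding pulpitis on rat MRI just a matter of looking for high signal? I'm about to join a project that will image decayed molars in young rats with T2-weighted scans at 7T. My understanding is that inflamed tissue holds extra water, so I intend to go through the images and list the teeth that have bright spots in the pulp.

Your list would include almost any healthy molar you scanned. Young rats' pulp horns normally light up without inflammation, and mildly inflamed horns look similar, so signal restricted to the horn decides nothing.

Establish lesion depth with micro-CT and put each scan beside an age-matched sound tooth imaged the same way. Inflammation shows as a clearly wider bright region beneath deep unexposed decay, or as darkening around an exposure. That comparison is usable, though its diagnostic accuracy hasn't been established. For early pulpitis or severity, use stained sections.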